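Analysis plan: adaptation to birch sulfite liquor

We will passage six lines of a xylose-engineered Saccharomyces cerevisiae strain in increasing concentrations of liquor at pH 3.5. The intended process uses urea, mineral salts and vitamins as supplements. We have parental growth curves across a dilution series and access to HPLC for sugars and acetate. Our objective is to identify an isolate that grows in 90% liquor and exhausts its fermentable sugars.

Four lines will receive 10 g/L yeast extract, and only two will receive the process supplements. Xylose is consumed after hexoses and acetate, so cultures must grow far enough to reach it. Using process medium throughout risks selecting tolerant cells that stop short, whereas some lines evolved to high density with extract later consume xylose with urea and minerals too.

Each passage will begin at OD600 0.1 or less, because dense inocula withstand inhibitors without adapting. We will transfer at the plateau after checking xylose. Any mineral line that keeps plateauing low with xylose remaining will be branched into extract. Liquor strength will rise once lag and final density stop improving.

Isolates from all six lines will then be screened in 90% liquor with process supplements, since some may depend on extract. Residual xylose and final biomass will determine rank, with lag breaking ties.

The allocation is a judgment based on limited evidence, and differences will not be attributed specifically to nitrogen. If mineral lines already finish their xylose, enrichment may be dropped.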